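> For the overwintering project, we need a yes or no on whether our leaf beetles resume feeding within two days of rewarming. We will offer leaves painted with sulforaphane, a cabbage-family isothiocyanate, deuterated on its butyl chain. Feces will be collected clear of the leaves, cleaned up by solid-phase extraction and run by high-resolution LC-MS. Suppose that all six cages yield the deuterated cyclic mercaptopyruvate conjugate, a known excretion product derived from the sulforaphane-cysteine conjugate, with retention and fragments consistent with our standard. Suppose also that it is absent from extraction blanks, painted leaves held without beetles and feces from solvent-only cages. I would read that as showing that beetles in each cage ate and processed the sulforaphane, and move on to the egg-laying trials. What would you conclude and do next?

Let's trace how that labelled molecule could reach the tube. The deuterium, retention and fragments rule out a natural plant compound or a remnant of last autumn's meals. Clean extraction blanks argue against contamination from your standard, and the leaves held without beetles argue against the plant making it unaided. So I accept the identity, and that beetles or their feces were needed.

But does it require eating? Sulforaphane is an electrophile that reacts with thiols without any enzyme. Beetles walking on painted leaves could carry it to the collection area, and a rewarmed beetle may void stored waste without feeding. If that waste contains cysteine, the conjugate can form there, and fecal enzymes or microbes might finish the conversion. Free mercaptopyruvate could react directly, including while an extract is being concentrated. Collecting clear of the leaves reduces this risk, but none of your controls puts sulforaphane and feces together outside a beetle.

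How much does that alternative ask of us, though? Beetles in every cage would have to walk over food without eating, void old waste, and carry enough sulforaphane to droppings lying clear of the leaves for a detectable amount to be converted there. Uptake through the feet likewise needs six cages of beetles to stand on food and excrete its metabolite while fasting. Nothing you describe points to either. A known excretion product, carrying the label you put on the food and turning up in the feces, is far more simply explained by eating.

Could the cleanup mislead you? Solid-phase extraction might lose some product, or turn a related metabolite into this one. That would matter if you were measuring its amount or naming the enzyme that made it. But you need only a yes or no, and a deuterated precursor excreted by the beetles would equally show that they had taken in and processed the dose.

The claim applies to cages, since pooled feces cannot say how many individuals fed or how much. With the feces collected within two days of rewarming, I would conclude that at least some beetles in each of the six cages resumed feeding and processed the sulforaphane. Record a yes and move on to the egg-laying trials.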